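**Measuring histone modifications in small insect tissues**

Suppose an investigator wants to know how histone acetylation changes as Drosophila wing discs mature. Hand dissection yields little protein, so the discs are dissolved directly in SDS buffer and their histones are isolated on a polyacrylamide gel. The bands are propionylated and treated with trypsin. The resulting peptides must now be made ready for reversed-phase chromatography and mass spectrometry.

A partly labeled peptide divides its signal between two forms, leaving a smaller labeled peak to measure. This matters when N-termini are derivatized with phenyl isocyanate (PIC), because the conditions used in solution, a 1% stock for one hour, leave appreciable unreacted material in gel extracts. Uncommon modifications may then go unseen. Gel residues might consume the reagent, although this is untested.

The remedy raises both concentration and time, as time alone cannot be presumed sufficient. Peptides are eluted with 50% and then pure acetonitrile, without formic acid, and concentrated to under 3 µl. Water is added to 9 µl, followed by 1 µl of 1 M triethylammonium bicarbonate. Under a fume hood, the sample receives **3 µl of fresh 5% (v/v) PIC in acetonitrile and reacts for 90 minutes at 37 °C**. It is then acidified, diluted, and desalted.

These conditions originate in one laboratory and should be confirmed on dispensable gel samples. A search treating PIC as a variable modification reveals both forms, whose relative areas allow preparations to be compared.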